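A hearing researcher would reasonably expect a neuron-specific promoter to confine a delivered gene to neurons. In the newborn gerbil cochlea, however, the synapsin promoter can also label most inner hair cells, perhaps owing to high local dose. Routine thin sections barely sample them.

Similarly, the Pitx3-eGFP reporter used to purify dopamine neurons also marks neurons that apparently use other transmitters. Their transcripts end up in the pooled "dopamine" profile. Both tools are named for only some of the cells they select.

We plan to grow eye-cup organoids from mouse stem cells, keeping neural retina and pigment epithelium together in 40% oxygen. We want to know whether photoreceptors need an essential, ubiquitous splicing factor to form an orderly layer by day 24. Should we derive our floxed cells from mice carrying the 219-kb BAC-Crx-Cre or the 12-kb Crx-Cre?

One control element must pick out one cell type in a mixed tissue. If neighbours use it too, their behaviour will be read as the target's.

| Setting | Selector | Intended cells | Additional cells |
|---|---|---|---|
| Cochlea | Synapsin promoter | Neurons | Hair cells |
| Midbrain | Pitx3-eGFP | Dopamine neurons | Other neurons |
| Organoid | Crx-Cre | Photoreceptors | Possibly pigment epithelium |

Epithelium deprived of splicing could disorganise the retina beside it, falsely suggesting that photoreceptors need the factor for layering. Better counting or sorting would not reverse that damage, so the remedy lies in the driver.

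**Choose the BAC line.** In mice it shows no detectable recombination in pigment epithelium, whereas the 12-kb line acts there and in the brain. When both cytosolic HSP90s are deleted, only the 12-kb line produces whorls and systemic disease, although the BAC line still prevents outer segment formation. The epithelium's part in the whorls remains unproven.

**Check it in culture.** Specificity may change in a dish. Include a tdTomato reporter, section organoids at several ages, inspect bipolar cells, and proceed only if photoreceptors are labelled and the epithelium is not.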